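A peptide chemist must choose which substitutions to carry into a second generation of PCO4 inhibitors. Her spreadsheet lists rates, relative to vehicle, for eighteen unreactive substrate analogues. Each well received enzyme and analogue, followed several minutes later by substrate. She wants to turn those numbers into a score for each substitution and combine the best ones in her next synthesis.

Each entry comes from enzyme that first sat with a mimic and then worked in its presence. As a simple model, write the rate as v = v₀ × A × F. Here v₀ is the vehicle rate, A is enhancement caused by the mimic, and F is the fraction of activity left by inhibition.

Normalising gives R = v/v₀ = A × F. The factor A survives because vehicle contains no mimic. For preincubated PCO4 it can be several-fold, so R can exceed one even when F is well below one. Since A can also differ between analogues, these scores could reject the most inhibitory substitutions.

One ratio cannot determine two unknowns, so she must reduce A experimentally. She should remeasure with analogue and substrate added together, divide linear rates by matching vehicle rates, and keep preincubation as a separate condition, with unrelated-peptide controls in both. Substitutions should be scored from simultaneous addition, with dose-response confirmation in that order before synthesis. Even then A may exceed one, so these scores describe net inhibition and cannot be read as binding affinities.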